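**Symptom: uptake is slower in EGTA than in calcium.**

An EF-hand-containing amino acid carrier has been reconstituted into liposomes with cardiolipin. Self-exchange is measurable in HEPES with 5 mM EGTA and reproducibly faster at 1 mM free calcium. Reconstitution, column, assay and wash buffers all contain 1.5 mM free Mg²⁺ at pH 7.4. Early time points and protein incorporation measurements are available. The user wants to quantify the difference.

Most people would first divide the rate with calcium by the rate in EGTA, and that is the right calculation here.

The ratio misleads when chelation leaves anionic vesicles in low-salt buffer with no divalent cation. Transport can then disappear, apparently because the membrane is destabilised, and calcium rescues even carriers that cannot sense it. In this preparation, the same 1.5 mM free magnesium is present from vesicle formation through washing. The lipids have their counter-ions in both conditions, so the buffers need no redesign.

Proceed as follows:

1. Subtract the counts retained by protein-free liposomes in each buffer.
2. Fit the early, linear part of each time course.
3. Divide each slope by the moles of carrier incorporated.
4. Take the calcium-to-EGTA ratio for each independent reconstitution, and report its average and uncertainty.

Describe the result as stimulation by calcium at constant free magnesium. Assigning it to the EF-hands is the normal next experiment, in which a domain deletion and a folded binding-site mutant should both lose the response.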